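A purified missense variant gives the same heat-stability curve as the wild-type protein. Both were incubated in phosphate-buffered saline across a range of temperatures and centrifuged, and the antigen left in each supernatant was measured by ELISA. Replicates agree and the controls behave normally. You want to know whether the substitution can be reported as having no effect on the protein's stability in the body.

Repeat the comparison under crowded conditions before reporting this. Cells hold hundreds of grams of macromolecules per litre, which favours self-association, so dilute saline can hide a real defect.

1. Prepare both proteins at 1 mg/ml in PBS, pH 7.4, with 0.1% polyethylene glycol.
2. Mix one volume of each with three volumes of either that buffer or 40% (w/v) Ficoll 70 made in it. This gives 250 μg/ml protein with or without 30% Ficoll.
3. Heat all four combinations together for two hours in triplicate, keeping matched controls at 4°C. Survey 37–70°C, then use 2°C steps around each transition.
4. Chill, spin at 10,000 × g for 20 minutes, and assay by polyclonal ELISA with Ficoll-matched standards.
5. Express readings as percentages of their own cold controls and fit each midpoint, T50.

Calculate ΔT50, variant minus wild type, in each medium. If ΔT50(Ficoll) − ΔT50(buffer) has a confidence interval wholly below zero, Ficoll selectively disadvantages the variant. Because Ficoll slows pelleting, confirm this with cooled samples diluted to one low Ficoll concentration before spinning. How often buffer conceals defects is unknown, so test each variant directly.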